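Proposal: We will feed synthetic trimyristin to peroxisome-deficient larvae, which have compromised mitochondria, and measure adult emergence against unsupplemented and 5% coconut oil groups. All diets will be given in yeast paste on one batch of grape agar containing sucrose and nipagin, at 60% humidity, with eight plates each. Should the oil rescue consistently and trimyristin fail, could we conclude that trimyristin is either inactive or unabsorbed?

Review: Every comparison here is made against a single background, and that background includes a compound harmful to the organelle under study. Such a design measures each treatment's net effect in that compound's company. If one treatment interacts badly with it, help and harm can sum to zero, however tight the replicates.

Nipagin is a mitochondrial stressor, and synthetic trimyristin may be slightly toxic itself. Their joint burden is probably why such fats can fail, although the mechanism is untested and the evidence comes from one mutant. Your conclusion would risk being a false negative, and the oil offers no protection, because it rescues despite nipagin.

Please treat masking by the preservative as a third explanation. Repeat all three diets on fresh agar with and without nipagin, at unchanged doses, and add healthy larvae throughout to reveal adverse effects. For each agar, subtract unsupplemented survival from supplemented survival. The benefit without nipagin minus the benefit with it estimates masking, and should be reported with its uncertainty across plates. Turn to purity, dose and uptake only if trimyristin also fails without nipagin.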